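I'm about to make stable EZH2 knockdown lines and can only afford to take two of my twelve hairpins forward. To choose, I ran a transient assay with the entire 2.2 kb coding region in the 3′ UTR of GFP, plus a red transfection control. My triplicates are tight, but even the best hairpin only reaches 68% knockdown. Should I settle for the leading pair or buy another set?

Remake the reporter as several plasmids, each with roughly 400–650 bp of EZH2 just behind GFP's stop codon, and measure all twelve again on their matching pieces. Give each plasmid its own empty-vector and non-targeting controls. An insert as long as yours can hide enough activity to make a strong hairpin seem ordinary. It also tends to disadvantage targets far from the junction, so your leading pair may change. Tight replicates cannot exclude either bias. This has not been tested widely, so check endogenous EZH2 knockdown before committing to lines.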